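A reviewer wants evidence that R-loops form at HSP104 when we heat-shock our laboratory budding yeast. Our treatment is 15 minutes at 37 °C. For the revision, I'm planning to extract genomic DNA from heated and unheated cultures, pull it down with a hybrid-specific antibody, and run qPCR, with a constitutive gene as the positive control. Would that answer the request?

That assay, DRIP, shows no induced hybrids at HSP104 after your treatment, even with a good signal at the constitutive gene. You would be sending the reviewer a negative for a locus that probably does form them. Use R-ChIP, the crosslinked immunoprecipitation of tagged RNase H1, which does show induction there.

Set up strains carrying repressible FLAG-tagged RNase H1, an equally tagged hybrid-binding-deficient mutant, and empty vector. The mutant matters most, since the assay measures enzyme occupancy and a vector-only strain cannot show whether the enzyme sticks indiscriminately. Allow 16 hours of expression, then fix heated and unheated cultures with 1% formaldehyde for 10 minutes at their own temperatures. Quench, lyse, sonicate, immunoprecipitate through the tag and measure percent input by qPCR.

Let the controls determine your reply. If empty vector rises as much as the enzyme, sort out the pull-down background before claiming anything. If the mutant matches the enzyme, describe RNase H1 association and soften the R-loop claim. If the intact enzyme rises beyond both, submit that as your evidence for heat-induced hybrids.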